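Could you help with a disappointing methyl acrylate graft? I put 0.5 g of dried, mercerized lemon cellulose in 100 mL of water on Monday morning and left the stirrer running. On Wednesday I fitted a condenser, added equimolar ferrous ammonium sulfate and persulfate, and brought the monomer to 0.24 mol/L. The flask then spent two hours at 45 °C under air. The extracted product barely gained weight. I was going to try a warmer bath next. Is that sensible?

Yes, raise the temperature. Dried cellulose often grafts poorly when reacted without reswelling, probably because its pores remain closed. Yours had two days of stirring in water, so that concern is already covered.

A reaction at 45 °C can give almost no grafting even with swollen fiber. Keep your preparation, stir in the initiators at 40 °C for 10–15 minutes, add monomer slowly, and hold at 55–65 °C for two hours in the hood. Air is acceptable under your condenser. Extract, dry and weigh as before.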